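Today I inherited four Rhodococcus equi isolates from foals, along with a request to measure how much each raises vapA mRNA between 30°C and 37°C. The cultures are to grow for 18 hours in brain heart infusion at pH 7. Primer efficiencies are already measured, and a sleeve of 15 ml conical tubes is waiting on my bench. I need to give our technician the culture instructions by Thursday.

I'll specify glass tubes at both temperatures, including for the starters. Those conicals are plastic, and some plastic lifts vapA mRNA around 70-fold at 30°C, even at the right pH. With that baseline, a strongly regulated isolate could look barely responsive. A sleeve that worked before proves nothing about this one, since lots of the same product differ. If our technician needs disposables, we'll first compare several from each lot with glass at 30°C, using equal fill and shaking, and keep only lots whose vapA levels match within replicate variation.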